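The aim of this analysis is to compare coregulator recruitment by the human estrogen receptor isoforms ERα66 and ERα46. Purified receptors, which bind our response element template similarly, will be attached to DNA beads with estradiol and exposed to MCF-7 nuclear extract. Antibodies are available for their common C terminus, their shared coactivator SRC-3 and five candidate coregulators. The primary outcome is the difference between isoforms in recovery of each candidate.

Equimolar loading is conventional, but it may put one isoform beyond its recruitment peak. Additional receptor can depress coactivator recovery even with subsaturating, pre-bound protein, and optima can differ several-fold. Because this effect's generality is unsettled, we will test both isoforms directly. Each will undergo the full, otherwise unchanged assay in twofold increments from 0.06 to 4 µg, extended if either extreme performs best. Candidates will be compared at each isoform's lowest input yielding near-maximal SRC-3 above receptor-free beads, however unequal those inputs are, with differences rechecked at neighboring doses.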